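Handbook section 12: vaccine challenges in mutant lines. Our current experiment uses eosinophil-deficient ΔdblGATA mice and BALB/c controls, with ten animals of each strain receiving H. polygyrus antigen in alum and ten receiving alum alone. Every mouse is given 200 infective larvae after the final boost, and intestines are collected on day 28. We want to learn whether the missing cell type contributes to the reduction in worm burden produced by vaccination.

1. Check which cells the line lacks. When monocytes or macrophages are impaired, as with CCR2 deficiency or clodronate, larval emergence on days 7–9 can cause lethal bleeding and remove a group before counting. This line's defect is in eosinophils, for which such deaths have not been reported, so use the ordinary four-group design.
2. Challenge all groups from one larval batch and follow routine welfare checks. A shared batch keeps doses comparable, and no extra survival pilot or early harvest is needed.
3. Count luminal adults on day 28, blind to group. This allows time for expulsion and limits observer bias.
4. Examine the gut wall too, because vaccinated mice without eosinophils can retain live worms there despite an empty lumen.
5. Confirm the lack of intestinal eosinophils, since the interpretation depends on it.
6. Work out protection within each strain as 1 − (vaccinated mean / alum mean). Each strain's own controls account for its baseline susceptibility.
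7. Test the strain-by-vaccination interaction and give its confidence interval, because this directly asks whether the vaccine's effect differs between strains.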